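Light-only controls are supposed to reveal how mice behave when an optical brain implant has no sensitised neurons to act on. But light during a maze's delay and test can reduce their exploration preference to chance, possibly by distraction.

Blank artificial saliva should likewise reveal how oral cell monolayers behave without a test extract. For unexplained reasons, it can provoke strong inflammatory signalling while viability stays normal. In both cases, the baseline procedure can hide the effect of interest.

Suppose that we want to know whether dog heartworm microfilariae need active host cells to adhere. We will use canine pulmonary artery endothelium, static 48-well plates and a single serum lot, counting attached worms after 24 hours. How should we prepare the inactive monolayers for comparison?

Whatever stops the cells could, like the light or saliva, move the readout independently. Aldehyde fixation can make human umbilical endothelium at least tenfold more adhesive for Brugia microfilariae, enough to conceal any need for activity. Labs' findings conflict, and for heartworm this is only a suspicion to test.

1. Start with unfixed cells and sodium azide for two hours at 37°C, titrating to the lowest inactivating dose.
2. Give five warm PBS washes.
3. Check metabolism and confluence then and at 24 hours, and confirm that worms move normally.
4. Compare with live cells, adding fixed wells as a distinct surface modification. If only those gain worms, suspect the chemistry, and judge activity from the azide arm.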